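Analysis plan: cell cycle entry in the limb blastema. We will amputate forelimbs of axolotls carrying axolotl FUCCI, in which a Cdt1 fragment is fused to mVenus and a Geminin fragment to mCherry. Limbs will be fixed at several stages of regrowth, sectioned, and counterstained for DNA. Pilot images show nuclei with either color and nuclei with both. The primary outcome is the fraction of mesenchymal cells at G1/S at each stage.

Color alone cannot supply this outcome. The Cdt1 probe returns before division, so cells are double-positive at G1/S and again from G2/M through mitosis.

Animals will therefore receive EdU until fixation, for longer than G2 plus M but too briefly for labeled daughters to reach G1/S. A short pulse would miss both groups, since one has not begun replication and the other has finished. We will pilot 12 hours, because G2 plus M takes about 9 hours in spinal cord.

Mitoses will be identified by condensed chromatin and counted separately. Remaining double-positive nuclei will be scored as G1/S if EdU-negative and G2/M if EdU-positive. For each animal, we will calculate:

G1/S fraction = double-positive fraction × EdU-negative share of that class.

Mitoses and most mCherry-only nuclei must be labeled. We will lengthen the pulse if mitoses are unlabeled and shorten it if many mVenus-only nuclei are labeled.

Results differ between labs, and the split in limb is unknown, so we will also track live blastema cells through a full cycle to confirm both windows.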